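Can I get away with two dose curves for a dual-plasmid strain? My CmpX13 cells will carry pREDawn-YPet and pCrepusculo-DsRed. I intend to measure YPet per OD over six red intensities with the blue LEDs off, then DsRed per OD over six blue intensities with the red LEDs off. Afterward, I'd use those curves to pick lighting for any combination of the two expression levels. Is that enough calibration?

No, because your DsRed curve won't carry over once the red LEDs come on. In this pairing, DsRed per OD is lower without red light than with it, although nothing was designed to connect the circuits. Suppression by pREDawn's cI repressor is one candidate explanation. Another is that its strong output alters growth or plasmid copy number. Neither is established.

For separately adjustable levels, replace pREDawn with pREDusk, which has no inverter. Each reporter then follows its own color, provided blue stays moderate, since very strong blue may trigger either red circuit. The price is that red switches expression off and the maximum is roughly sevenfold lower.

Then cross your six red levels with your six blue levels, including zero and your working maximum for each, and read both reporters in all 36 conditions. YPet should stay level as blue changes, and DsRed should stay level as red changes.

If you need red activation or the higher yield, keep pREDawn only if it passes that grid in triplicate. Otherwise, calibrate with pREDusk.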